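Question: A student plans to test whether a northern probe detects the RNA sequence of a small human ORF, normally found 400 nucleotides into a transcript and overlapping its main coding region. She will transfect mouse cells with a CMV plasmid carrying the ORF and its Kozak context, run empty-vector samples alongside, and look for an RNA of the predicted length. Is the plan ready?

Model answer: Cross-hybridisation to mouse RNA is the natural concern, but the empty-vector lane would expose it.

The construct separates a start site from its usual upstream sequence, which can change how often that site is used. An internal ORF trimmed like this may be missed by scanning ribosomes, since a native leader can contribute more than its AUGs take away. This unexplained benefit can be evident with plasmids, though reduced with delivered mRNA and reversed in extracts.

Her cells might therefore make no detectable microprotein. That would mislead her only if her conclusion depended on translation. She is asking whether a probe binds an RNA, and constructs whose start is skipped can still supply abundant transcript containing the whole target sequence. She should use the minimal insert and run the northern as planned.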